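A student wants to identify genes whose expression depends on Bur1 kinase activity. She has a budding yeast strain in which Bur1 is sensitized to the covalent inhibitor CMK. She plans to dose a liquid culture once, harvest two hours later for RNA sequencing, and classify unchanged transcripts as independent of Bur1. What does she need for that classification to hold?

A hasty analysis would call some genes independent of Bur1 when the kinase had simply resumed work before harvest.

**1. Why is two hours too late?**

In liquid, substrate phosphorylation drops within 15 minutes of CMK addition but is at least partly back by 60–90 minutes. Her RNA would come from recovering cells.

**2. How should she validate the strain and timing?**

She should spot threefold dilutions of strain and parent on YPD agar with 10 µM CMK or DMSO, where inhibition holds for days. Because labs differ in their results, she should also add 20 µM CMK to liquid cultures at her working density and blot a Bur1-dependent phosphorylation at 0, 15, 60 and 90 minutes.

**3. What if transcripts need longer to change?**

She can try redosing both strains every 20–30 minutes. Bench experience shows that this strengthens growth arrest, but whether it keeps phosphorylation down is unsettled. She should blot throughout the treatment and sequence only samples collected while the signal is still suppressed.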